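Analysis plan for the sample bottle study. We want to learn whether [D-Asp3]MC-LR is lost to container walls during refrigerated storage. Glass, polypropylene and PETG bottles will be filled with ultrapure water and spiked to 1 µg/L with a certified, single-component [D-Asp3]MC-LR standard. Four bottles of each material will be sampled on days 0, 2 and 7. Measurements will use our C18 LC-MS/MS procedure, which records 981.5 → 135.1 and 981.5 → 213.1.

We will keep the existing transitions. They can overstate [D-Asp3]MC-LR when it is a minor component of material dominated by MC-LR, because accompanying isomers lacking an Adda backbone methyl may coelute and give the same fragments. Such samples call for the selective ions 539.3 and 375.2. These bottles hold only a certified single compound in ultrapure water, so they have no source of those isomers, and the stronger generic ions are appropriate.

Concentrations will come from 135.1, using calibration solutions freshly prepared from the same standard on each measurement day. Identity will be accepted when retention time and the 213.1 to 135.1 ratio meet the laboratory's normal tolerances. Each batch will include an unspiked bottle of each material and periodic calibration checks, with samples injected in random order.

For every bottle, percent remaining will be 100 times the measured concentration divided by its day 0 concentration. We will also compare day 0 values with the nominal spike to catch immediate losses. Means and confidence intervals will be reported by material and day.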